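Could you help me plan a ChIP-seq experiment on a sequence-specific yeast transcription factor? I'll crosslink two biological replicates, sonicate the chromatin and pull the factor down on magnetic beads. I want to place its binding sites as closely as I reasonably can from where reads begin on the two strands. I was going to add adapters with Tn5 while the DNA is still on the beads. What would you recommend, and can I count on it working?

Use ligation for the adapters. In this kind of chromatin, tagmentation leaves many 5′ ends on the wrong side of the site, weakening the strand separation you plan to use. That is known mainly for Ume6, with Abf1 and Reb1 appearing similar, so expect it for your factor without taking it as proven.

1. Sonicate to 100–500 bp and immunoprecipitate.
2. Ligate adapters using a standard ChIP-seq protocol.
3. Plot each strand's 5′ ends around strong, isolated motifs in 200 bp and 2 kb windows.
4. Shift the strands inward by half their peak separation and take the summits.

Is it sure to work? For avoiding the mixing that tagmentation adds, yes. Tn5 may hold cut pieces together through the washes, or crosslinks to neighboring proteins may retain them. Neither explanation is established, but ligation makes no new cuts and works either way. It doesn't guarantee a particular gain in coordinate accuracy, or cure high background and clustered sites.

Choose ChIP-exo 5.0 if you need near-base positions. Otherwise, ligate both replicates.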